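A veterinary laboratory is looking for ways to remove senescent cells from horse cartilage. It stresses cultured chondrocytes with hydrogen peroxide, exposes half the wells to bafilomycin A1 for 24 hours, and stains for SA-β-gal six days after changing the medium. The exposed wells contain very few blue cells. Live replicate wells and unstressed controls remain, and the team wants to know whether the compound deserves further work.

Most people would first compare blue-cell percentages.

**1. Why could that mislead?** Bafilomycin can suppress this lysosomal stain for a week after removal while cells retain other senescent features.

**2. What should the team count?** It should count large, p21-positive cells that remain unlabeled after 24 hours with EdU, whatever their SA-β-gal result. DNA staining adds the number above 4C, but misses arrest at lower ploidy.

**3. Does the interference occur in chondrocytes?** That is uncertain. Suspect it if imaging and staining agree after peroxide alone, but only staining falls after bafilomycin.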